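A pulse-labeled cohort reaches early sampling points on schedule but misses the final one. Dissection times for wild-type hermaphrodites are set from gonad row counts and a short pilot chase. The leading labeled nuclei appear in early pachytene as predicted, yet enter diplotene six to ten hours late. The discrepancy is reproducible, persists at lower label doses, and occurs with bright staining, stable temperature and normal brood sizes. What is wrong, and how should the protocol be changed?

The likeliest fault is extrapolating an early rate of movement to the whole gonad. Nuclei slow through prophase, so mid-to-late pachytene takes about 1.5 times as long as one row per hour predicts. A short pilot never samples that stretch, so it predicts early pachytene correctly and diplotene too soon. The controls argue against label toxicity, poor detection and temperature drift.

Divide each region's rows by its own rate and add the times. For young adults at 20°C, start with roughly 1.2 rows per hour into early pachytene, 0.8 in mid-pachytene and 0.6 in late pachytene. Your rates may differ, so check with local Dendra2::H2B photoconversion or a pilot covering the full chase. Keep the early time points, then dissect every two to three hours from the originally predicted diplotene entry until about fourteen hours afterward, scoring 15 to 20 gonads each time. Stage the leading labeled nuclei by chromosome morphology, ideally with SYP-1 staining to show synaptonemal complex disassembly. Set the final collection for when most gonads have labeled diplotene nuclei. If another pilot is impractical, collect at six, eight and ten hours past the old time.

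Standardize age in hours after L4, because pachytene lengthens in early adulthood and progression slows once sperm run low, even with normal total broods. If the chase runs into the third day of adulthood, compare mated animals. A smaller delay would implicate sperm depletion, in which case label younger worms or use mated ones throughout. Recalibrate for each genotype, and stagger the pulses so that dissections fall in working hours.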